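When do two inhibitors amount to only one test? In neurons, a calcium rise may resist a blocker of entry and vanish with a blocker of internal release. Both point to internal stores. Yet if only cell bodies are imaged, substantial entry can go unseen, probably because it occurs on dendrites. Different interventions give little separate assurance when one oversight affects them all.

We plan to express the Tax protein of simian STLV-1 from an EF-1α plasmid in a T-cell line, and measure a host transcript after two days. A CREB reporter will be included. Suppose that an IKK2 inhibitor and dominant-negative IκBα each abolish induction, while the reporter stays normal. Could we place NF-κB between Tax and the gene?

Again, two interventions are interpreted through a single untested belief, so they could mislead together. The imager trusts that the cell body represents the neuron, and we would be trusting that the reporter represents Tax abundance. If both blocks removed much of the Tax, a gene controlled by another route could be misassigned to NF-κB.

HTLV-1 Tax can lose stability when NF-κB is blocked in T cells, even while its mRNA and CREB reporter activity look normal. That finding is not consistent across labs, and its extension to the simian protein is a suspicion to test.

1. For now, report only that the treatments reduced induction.
2. Measure Tax protein and mRNA in the same T-cell harvests. Do not substitute 293T cells, which can hide the problem.
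3. If the protein is unchanged, dismiss this confound.
4. If it falls, dilute the Tax plasmid with empty vector in unblocked cells, and infer a downstream role only if these give clearly more induction at matching Tax protein.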